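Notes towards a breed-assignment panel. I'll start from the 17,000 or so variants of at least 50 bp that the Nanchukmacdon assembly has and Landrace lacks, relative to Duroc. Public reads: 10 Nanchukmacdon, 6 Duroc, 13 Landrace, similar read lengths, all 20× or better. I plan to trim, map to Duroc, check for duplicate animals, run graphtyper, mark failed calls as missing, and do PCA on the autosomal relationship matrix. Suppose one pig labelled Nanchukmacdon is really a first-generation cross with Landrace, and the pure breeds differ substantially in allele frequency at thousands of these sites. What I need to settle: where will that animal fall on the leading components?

A PCA of the relationship matrix responds to centred allele dosages, and an animal's score on each component is a weighted sum of those dosages. A first-generation cross carries one chromosome set from each breed, so its expected dosage at every autosomal site is the average of the two breed means. Its expected score is therefore also the average. With thousands of informative sites, the particular alleles it inherited should add only modest scatter.

Missing calls could produce a competing signal. Structural variants are harder to genotype than SNPs, and if failure rates differed by breed, a component could reflect genotyping success. Mean imputation would also pull a poorly called animal towards the origin. To rival substantial frequency differences at thousands of sites, however, the failures would have to be extensive and strongly uneven. Similar read lengths, coverage of at least 20× and a shared pipeline make that unlikely, and failed calls are not being scored as reference genotypes. Comparing each animal's call rate with its scores would reveal any such effect.

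Selecting variants from a Nanchukmacdon assembly and mapping to Duroc will also shape the plot. The selection emphasises Nanchukmacdon's distinctiveness, but applies equally to the cross and its parental breeds, preserving the midpoint. Undercalling of heterozygous insertions could nudge the cross towards Landrace, although it would take widespread miscalling to merge it with that cluster, which is unlikely at this depth.

The animal should fall roughly halfway between the pure Nanchukmacdon and Landrace clusters on the leading components that separate them, with no particular pull towards Duroc. A purebred would instead sit with the other nine Nanchukmacdon. High heterozygosity at sites where the two breeds are nearly fixed for opposite alleles would confirm the cross, which should then be excluded from the panel's reference set.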